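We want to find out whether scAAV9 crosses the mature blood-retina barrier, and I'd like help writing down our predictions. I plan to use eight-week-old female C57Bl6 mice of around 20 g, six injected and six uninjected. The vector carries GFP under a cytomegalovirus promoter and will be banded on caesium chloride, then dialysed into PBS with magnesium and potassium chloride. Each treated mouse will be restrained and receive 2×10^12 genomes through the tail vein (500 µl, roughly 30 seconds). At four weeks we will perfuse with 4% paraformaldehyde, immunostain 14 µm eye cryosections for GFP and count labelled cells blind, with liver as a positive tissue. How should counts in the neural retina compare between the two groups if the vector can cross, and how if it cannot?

If this study misled you despite a bright liver and clean uninjected eyes, the step to suspect would be the injection, since neither control would reveal a barrier opened by the procedure. Your 500 µl is roughly a third of the mouse's blood volume, which is a substantial load. However, hydrodynamic delivery typically takes about 2 ml in five to seven seconds, making your flow roughly twentyfold slower. Even that procedure acts mainly on the liver, through venous backflow. To explain widespread labelling, your injection would have to open retinal tight junctions, and a transient load of dialysed vector in PBS is unlikely to do so.

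The other possibility is counting cells that the vector can reach without crossing. The choroid and ciliary body have fenestrated vessels, while pigment epithelium and retinal endothelium can be entered from the blood side. These are readily distinguished in sections, so restricting counts to neurons and glia within the neural retina handles this.

If the vector crosses, you should see clearly more GFP-positive cells in injected mice, probably most obviously in the ganglion cell layer and also in the inner nuclear layer, against essentially none in uninjected mice. If it cannot cross, both groups should have near-zero neural retinal counts, despite a positive liver and perhaps labelled tissue outside the barrier. Your design can distinguish these outcomes, and a positive result would reasonably support crossing at this dose.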